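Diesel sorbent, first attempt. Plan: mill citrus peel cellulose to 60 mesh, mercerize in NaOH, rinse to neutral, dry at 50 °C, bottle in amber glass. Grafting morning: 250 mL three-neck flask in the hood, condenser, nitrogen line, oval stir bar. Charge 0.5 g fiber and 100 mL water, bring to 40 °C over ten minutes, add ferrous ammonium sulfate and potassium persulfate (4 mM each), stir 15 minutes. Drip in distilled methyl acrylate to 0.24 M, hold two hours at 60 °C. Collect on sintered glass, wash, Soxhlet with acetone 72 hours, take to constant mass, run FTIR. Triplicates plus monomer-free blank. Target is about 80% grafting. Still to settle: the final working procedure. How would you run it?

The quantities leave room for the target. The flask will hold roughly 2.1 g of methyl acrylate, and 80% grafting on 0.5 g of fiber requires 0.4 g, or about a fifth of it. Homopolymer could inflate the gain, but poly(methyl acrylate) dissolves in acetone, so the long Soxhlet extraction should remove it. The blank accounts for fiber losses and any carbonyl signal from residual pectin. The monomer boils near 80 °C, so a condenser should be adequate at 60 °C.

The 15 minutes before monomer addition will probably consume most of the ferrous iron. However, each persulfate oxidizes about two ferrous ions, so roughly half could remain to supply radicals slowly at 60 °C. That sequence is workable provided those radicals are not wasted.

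Will those radicals actually reach the cellulose? Most potential grafting sites lie inside the particles and are accessible only when the fiber is swollen. Mercerization opens the structure, but this fiber is then dried at 50 °C and stored. As water leaves, pores collapse and neighboring fibrils hydrogen-bond to each other. Ten minutes of warming before initiation may wet the particles without reopening them.

In that case, radicals and monomer would meet mainly in the water. The resulting homopolymer would leave in the Soxhlet, and all three replicates could show very little grafting, with nothing in the blank to explain why. Oxygen can also consume radicals, but a nitrogen line is already fitted, and no amount of purging would expose buried sites. Reswelling is the step that the plan lacks, and since its rate is unknown for this fiber, a generous soak is sensible.

Run the procedure with one change. The day before grafting, put 0.5 g of fiber in the 100 mL of water and stir slowly for about 24 hours at room temperature, treating the blank identically. Keep it in that water, warm to 40 °C and proceed as written. This gives the 80% target a much better chance, without assuring it.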